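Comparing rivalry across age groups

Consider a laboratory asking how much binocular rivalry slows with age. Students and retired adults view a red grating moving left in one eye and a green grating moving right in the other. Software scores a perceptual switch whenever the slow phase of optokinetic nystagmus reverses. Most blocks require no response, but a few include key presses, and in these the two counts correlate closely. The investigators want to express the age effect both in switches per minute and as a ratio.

Simply comparing the group means would probably make the age effect too small. Nystagmus detectors can score slow switchers too high and fast switchers too low while correlating near 0.9 with reference counts, because correlation is blind to offset and scale.

A plausible description is M = hT + f. The measured rate M contains a fraction h of the true rate T, plus f false detections per minute. Everyone gains about the same number of false events, but fast switchers lose more real ones. Rates below f/(1 − h) rise and those above it fall. A detector that misses a quarter of switches erases a quarter of the gap.

1. Record slow and fast switchers of both ages during reported rivalry and during replay, in which the motion physically reverses. Count only changes between different exclusive percepts, timed at the middle of any mixed period.
2. Plot detector rate against reference rate, adding the identity line. The fitted slope estimates h and the intercept f. Confirm the slope with replay, since noisy reports also flatten it.
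3. Match individual events in a window of about 1.5 seconds centered on the usual lag, allowing for chance matches.
4. Check whether misses cluster among closely spaced switches before shortening the smoothing filter. Compression can occur without selective loss of brief percepts.
5. Compare h, f, blinks and tracking loss across ages. Extra false events in the faster group could exaggerate the effect. If errors differ, apply T = (M − f)/h to each group with its own coefficients.
6. If errors are shared, calculate the difference as (M2 − M1)/h and the ratio as (M2 − f)/(M1 − f).
7. Bootstrap observers through calibration and comparison, confirm that corrected held-out rates follow the identity line, and report raw and corrected values.

The evidence for this pattern is narrow, and the equation is an interpretation. Measure your own coefficients, bearing in mind that passive viewing may change them.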